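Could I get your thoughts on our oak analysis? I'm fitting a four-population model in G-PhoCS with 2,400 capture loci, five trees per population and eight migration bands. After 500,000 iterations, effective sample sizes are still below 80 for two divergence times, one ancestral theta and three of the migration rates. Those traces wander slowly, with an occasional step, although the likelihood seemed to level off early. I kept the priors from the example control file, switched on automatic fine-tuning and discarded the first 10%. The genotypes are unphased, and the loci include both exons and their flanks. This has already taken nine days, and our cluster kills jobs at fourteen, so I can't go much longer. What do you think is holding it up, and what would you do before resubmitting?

I suspect eight bands are more than your data can resolve. Migration trades off against divergence times and ancestral theta, so they wander while the likelihood stays flat. Plot the slow parameters against each other in Tracer, where ridges would support this.

1. Simplify the model. Run without migration, then add the two or three bands best supported by D statistics or biology.
2. Replace the example priors, which suit human data. Centre theta near your observed diversity and tau on plausible oak divergences, remembering that the gamma mean is alpha/beta.
3. Check that acceptance rates are roughly 20 to 50%, and adjust step sizes if not. Choose burn-in from the slowest traces, since 10% may be too little.
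4. Mask exons and drop loci with excess depth or heterozygosity, because selection and paralogues distort estimates.
5. Cut to about 1,000 loci and three trees per population for speed. Unphased genotypes are fine, although integrating over phase costs time.

Compare ESS per hour in two-day pilots, then submit three or four seeds as separate multithreaded jobs sized for twelve days. Combine them only if they agree, aiming for ESS above 200. If a pair exceeds about one migrant per generation (m times the recipient's theta, divided by four), even well-mixed runs can disagree on amount and direction, probably from near panmixia, so report just high gene flow unless replicates and simulations support more. If mixing remains poor, fit population trios or move to fastsimcoal2.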